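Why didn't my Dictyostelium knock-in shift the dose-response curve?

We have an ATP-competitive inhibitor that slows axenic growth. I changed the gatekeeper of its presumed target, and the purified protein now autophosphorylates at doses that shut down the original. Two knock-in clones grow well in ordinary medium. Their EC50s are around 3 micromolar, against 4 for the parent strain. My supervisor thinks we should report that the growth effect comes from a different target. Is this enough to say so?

A growth EC50 reflects every drug-sensitive protein that the cell depends on, and editing one kinase can change that dependence. A gatekeeper mutant may lose half its activity while cells grow well, apparently because a second kinase carries more of the load. If your drug also blocks that kinase, sensitization can cancel or outweigh resistance. You therefore can't make the call yet.

1. Find out how well the mutant works. Compare it with wild type on a separate substrate, without drug, normalized to enzyme amount. Your autophosphorylation signal can survive a loss of substrate phosphorylation, and an ATP consumption kit would mix the two. Screen several substitutions and keep the resistant one nearest normal activity.

2. Identify candidate backups among paralogs and kinases expressed alongside yours in the same pathway. Assay your inhibitors on them, taking small gatekeepers first.

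3. Repeat the full curves on the parent and both clones with four compounds. The crucial additions to your drug are a selective backup inhibitor and a second target inhibitor that leaves the backup alone and that your mutant enzyme resists. The fourth is an unrelated drug, to reveal general frailty.

4. In each independent experiment, take the log of R = EC50(knock-in)/EC50(parent). Average the logs, calculate a confidence interval, and back-transform. You need enough repeats to distinguish a 1.5-fold shift.

5. Read the panel as a whole. R clearly above one for target inhibitors alone supports on-target action. R below one for your drug and the backup inhibitor, but neither of the others, supports compensation. R near one with a weak allele settles nothing, since another target could dominate or opposing effects could cancel.

6. If doubt remains, measure substrate phosphorylation in treated amoebae and see whether restoring full kinase activity abolishes any hypersensitivity. Flat backup mRNA levels won't exclude compensation.

This explanation rests on narrow, pharmacological evidence, so those checks matter. Even confirmed compensation would show only that your comparison is confounded, without proving what the drug acts on in the parent.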